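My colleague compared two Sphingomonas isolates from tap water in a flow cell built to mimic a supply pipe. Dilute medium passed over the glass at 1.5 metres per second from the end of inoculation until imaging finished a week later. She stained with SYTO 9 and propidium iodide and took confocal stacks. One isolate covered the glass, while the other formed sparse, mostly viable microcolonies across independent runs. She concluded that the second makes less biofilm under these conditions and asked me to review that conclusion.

Her conclusion stands. Sparse clumps are doubtful when a culture is fed at a trickle, since cells that have merely settled stay in view and make a poor biofilm former look better than it is. That calls for an identical fast flush of all channels before imaging. Here, medium swept the glass at 1.5 metres per second right through imaging, so settled cells could not have stayed. The microcolonies are attached, and her staining supports their viability. She can report the comparison as measured, without an extra flush.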